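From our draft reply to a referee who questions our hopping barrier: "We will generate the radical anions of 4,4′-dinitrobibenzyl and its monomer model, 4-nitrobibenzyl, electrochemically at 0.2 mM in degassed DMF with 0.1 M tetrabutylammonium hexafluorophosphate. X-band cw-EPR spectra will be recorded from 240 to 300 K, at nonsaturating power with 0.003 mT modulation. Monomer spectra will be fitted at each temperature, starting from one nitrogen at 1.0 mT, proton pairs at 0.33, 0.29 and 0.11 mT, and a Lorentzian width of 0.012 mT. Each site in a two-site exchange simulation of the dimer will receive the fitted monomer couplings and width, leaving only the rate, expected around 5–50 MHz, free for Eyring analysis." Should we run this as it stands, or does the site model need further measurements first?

Transferring monomer parameters works when the electron sits on one ring at a time and that ring has the same surroundings as in the model. Here the saturated bridge keeps the coupling weak, and hopping at 5 to 50 MHz is far slower than solvent relaxation, so each site should look like an ordinary solvated nitroarene anion. The monomer retains the bridge and the second ring, lacking only a distant nitro group. Nitrogen couplings do respond to solvent, ion pairing and temperature, but you match the first two and refit at every temperature.

The borrowed width could fail if the dimer tumbled very differently, or if the width dominated the line shape. The molecules are similar in size, however, and even a hopping rate of 5 million per second gives lifetime broadening of about 1.6 MHz, or 0.057 mT at full width, several times your 0.012 mT. Modest width errors, including variation among the nitrogen lines in cold DMF, should therefore have little effect on the rate. The nitrogen coupling is about 28 MHz, which puts your expected rates where the spectrum is most sensitive to exchange, and the modulation is comfortably below the width.

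Intermolecular electron transfer could mimic hopping, but even assuming a generous rate constant of a billion per molar per second, 0.2 mM gives only 200,000 events per second. That is 4% of your slowest expected rate, and the monomer width already includes a similar contribution.

One difference does remain, which is that the dimer can accept a second electron. With weakly interacting sites the two reductions should overlap, so extensive electrolysis risks adding a dianion diradical signal that the simulation lacks. For independent sites, one electron per molecule gives one dianion for every two monoanions, whereas 0.1 electron per molecule gives about one for every 38. That concerns how you prepare the sample and leaves the site model intact.

Run it with the site model as written, generating the dimer anion at low conversion, around 10% or less. I am confident that no further measurements are needed first.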